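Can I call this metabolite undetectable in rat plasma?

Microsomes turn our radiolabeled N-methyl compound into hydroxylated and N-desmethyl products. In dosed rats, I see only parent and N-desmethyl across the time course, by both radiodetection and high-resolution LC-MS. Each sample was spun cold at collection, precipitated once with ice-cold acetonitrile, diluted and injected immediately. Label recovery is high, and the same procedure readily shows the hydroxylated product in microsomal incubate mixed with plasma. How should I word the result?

Accepted answer: Yes, report it as not detected in plasma at the sampled times, and give the detection limit if you have established one.

The time to distrust this pattern is after a long preparation, such as the repeated extraction, drying and redissolving often used for accelerator mass spectrometry. An N-hydroxymethyl metabolite can shed formaldehyde along the way and end up in the N-desmethyl peak while label recovery stays high. The remedy is to examine fresh plasma by LC-MS with as little handling as possible.

Your measurement already meets that description. You injected straight after a single cold precipitation, and you know the procedure can reveal the metabolite in plasma. There was no lengthy workup to erase it, so you have nothing to repeat.

Integrate the radiochromatograms as usual, divide each peak by the total radioactivity in its run, and report parent and N-desmethyl at those shares. List the hydroxylated product as seen in vitro only. That is unremarkable, since a metabolite formed in the liver need not reach measurable levels in blood.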